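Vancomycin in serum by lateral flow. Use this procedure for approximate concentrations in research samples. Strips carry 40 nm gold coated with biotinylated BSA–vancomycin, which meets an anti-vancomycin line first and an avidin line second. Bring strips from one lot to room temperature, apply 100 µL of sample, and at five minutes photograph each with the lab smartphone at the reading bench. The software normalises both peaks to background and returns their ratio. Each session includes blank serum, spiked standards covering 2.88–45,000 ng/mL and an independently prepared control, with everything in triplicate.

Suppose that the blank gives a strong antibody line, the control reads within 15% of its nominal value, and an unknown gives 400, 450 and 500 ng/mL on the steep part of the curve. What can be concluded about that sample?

I first need the direction of the signal. Free vancomycin occupies the antibody, so less gold stops at the first line and more reaches the avidin. The ratio therefore falls steadily with concentration. Could a very high concentration masquerade as a middling one? That hook effect belongs to sandwich assays, whereas here excess drug simply keeps the antibody line faint.

Next I wonder about biotin in the unknown, which the standards wouldn't reveal. It could weaken the avidin line, raise the antibody-to-avidin ratio and make vancomycin read low. Ordinary serum contains roughly 1 ng/mL or less, or about 0.4 pmol in 100 µL, against what I'd roughly estimate as tens of picomoles of sites on a typical line. Interference would need something like high-dose supplementation. Nothing suggests that here, and an unusually weak avidin line would be the clue.

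I also consider whether this serum flows differently from the standards, given the fixed five-minute reading. The standards are run alongside blank serum, and the ratio removes much of the variation in gold delivery and lighting. Any remaining error should be modest on the steep part of the curve, where a change in ratio translates into the smallest relative change in concentration.

I'd conclude that the sample contains approximately 450 ng/mL vancomycin, or 0.45 µg/mL, as applied to the strip. The replicates have a standard deviation of 50 ng/mL, about 11%, and the control supports the calibration. I'd report roughly 0.4–0.5 µg/mL as an approximate research measurement, multiplying by any dilution made beforehand.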